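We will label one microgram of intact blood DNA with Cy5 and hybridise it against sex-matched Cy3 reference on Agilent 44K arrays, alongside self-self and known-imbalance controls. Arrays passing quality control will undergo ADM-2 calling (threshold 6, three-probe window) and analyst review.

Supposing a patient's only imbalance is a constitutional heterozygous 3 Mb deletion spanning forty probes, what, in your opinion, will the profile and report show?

Each probe compares patient with reference, so one copy against two gives an ideal log2 ratio of −1. The question is whether any other difference between the channels could erase or imitate that shift over forty consecutive probes.

The dyes differ in incorporation and stability, with Cy5 particularly vulnerable to ozone. Normalisation removes the overall imbalance, and a deletion covering about 0.1% of the probes will not distort that correction. Residual bias would need to approach twofold specifically across this interval to conceal it, which is implausible on an array passing quality control, especially as genomic neighbours are scattered across the slide.

Patient and reference DNA may also differ in extraction or fragmentation, producing GC-related waves that cancel in a self-self control but persist in the real comparison. With a microgram of intact blood DNA, I would expect these to be roughly 0.1 to 0.2 log2 units at most, far smaller than the deletion. Background and cross-hybridisation may compress the shift slightly, but there is ample margin. As a rough estimate, a mean shift of 0.8 with probe noise of 0.2 across forty probes gives a score near 25, against your threshold of 6.

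I expect a clear, contiguous drop to a patient-to-reference log2 ratio of about −0.8 to −1 across those probes, with the remaining profile near zero apart from any small benign variants in the reference. ADM-2 should call it, and the analyst should report a single heterozygous loss of approximately 3 Mb. The outermost deleted probes will define its minimum extent and the flanking normal probes its maximum, leaving each breakpoint uncertain by roughly one probe interval, which averages about 75 kb here. Clinical classification will depend on the genes involved.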